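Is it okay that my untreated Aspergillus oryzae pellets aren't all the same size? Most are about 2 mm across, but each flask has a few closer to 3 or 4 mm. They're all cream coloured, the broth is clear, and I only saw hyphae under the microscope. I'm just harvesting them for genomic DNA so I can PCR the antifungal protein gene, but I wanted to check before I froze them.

Yes, that's completely normal, so go ahead and freeze them. Pellets vary in size because spores clump unevenly and young pellets sometimes merge. Cream pellets, clear broth and only hyphae under the microscope are what you'd expect from a healthy culture, and you can pool all the sizes for PCR.

Here is how I'd harvest them:

1. Collect the pellets on Miracloth or filter paper and rinse with sterile water to remove the medium.
2. Press them between paper towels until they stop releasing liquid. Pellets hold a lot of water, which freezes into ice and makes grinding harder.
3. Divide them into portions of about 100 mg, so you have spares without thawing the whole batch.
4. Snap-freeze and store at -80 °C. A -20 °C freezer is also fine for a few weeks.

When you're ready to extract, grind a portion to a fine powder in liquid nitrogen and get it into lysis buffer before it thaws. Bead beating works too, and is easier with many samples. A plant or fungal DNA kit is the simplest option, while CTAB is cheaper and copes well with polysaccharides. Include RNase A either way.

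Use about 10 to 50 ng of DNA in a 25 µL PCR, with an ITS reaction alongside to show that the prep amplifies. If neither gives a band, try diluting the template tenfold before extracting again, since carried-over polysaccharides can inhibit the polymerase. If you predicted the product size from the coding sequence, remember that any introns will make the genomic band larger.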